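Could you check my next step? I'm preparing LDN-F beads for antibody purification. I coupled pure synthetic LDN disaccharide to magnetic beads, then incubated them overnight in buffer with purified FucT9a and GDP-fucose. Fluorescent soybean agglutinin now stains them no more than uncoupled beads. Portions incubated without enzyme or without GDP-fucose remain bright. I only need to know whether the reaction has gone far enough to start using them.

Yes, go ahead. Lost lectin binding misleads when antennae can lack GalNAc, as in plants, where hybrid FucT9a can generate fucosylated terminal GlcNAc alongside LDN-F. Your beads began with pure LDN, so every acceptor already had GalNAc, and nothing in the reaction removes it. The bright control without GDP-fucose also shows that the enzyme preparation leaves the ligand intact. Read the loss as conversion of accessible LDN to LDN-F, within the stain's sensitivity. Wash out the enzyme and donor, equilibrate the beads in binding buffer, and load your antibody.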